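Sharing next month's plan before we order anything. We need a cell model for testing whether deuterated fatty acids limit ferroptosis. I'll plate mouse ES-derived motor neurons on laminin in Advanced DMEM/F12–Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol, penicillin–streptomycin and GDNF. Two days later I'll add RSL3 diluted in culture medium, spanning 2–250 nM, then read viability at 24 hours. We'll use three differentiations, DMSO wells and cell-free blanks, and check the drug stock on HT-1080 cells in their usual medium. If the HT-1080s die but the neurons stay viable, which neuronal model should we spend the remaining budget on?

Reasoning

The proposed comparison changes both the cells and the medium, so surviving neurons would indicate a poor model only if their medium permits ferroptosis. Antioxidant-free B27 removes the obvious obstacle, vitamin E, but 0.1 mM β-mercaptoethanol remains, at 400 times the highest RSL3 concentration and 50,000 times the lowest.

RSL3 is a chloroacetamide, which raises the possibility that this thiol simply consumes it. However, with a pKa near 9.6, less than 1 µM is present as reactive thiolate, and chloroacetamides react fairly slowly with small thiols. Direct destruction is therefore doubtful despite the excess. Cellular protection is more plausible, because β-mercaptoethanol repeatedly shuttles cysteine into cells from extracellular cystine, supporting glutathione and other sulfur-based defences. That could matter considerably at nanomolar doses, where some GPX4 may remain active, although protection against RSL3 has been seen in some laboratories and not in others. Advanced DMEM/F12 also supplies selenite and albumin, which could shift the response further.

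HT-1080 cells commonly respond at tens to hundreds of nanomolar, so even a severalfold shift could push killing beyond the 250 nM ceiling. Their death in ordinary medium would validate the stock while leaving this explanation untouched. Three differentiations would reproduce the same protection, and neither DMSO wells nor blanks would expose it. Young neurons might truly be resistant, but motor neurons depend on GPX4 in mice, making intrinsic resistance a weak first assumption.

Protection by the medium is thus a substantial risk, with β-mercaptoethanol the leading, though unproven, suspect. Omit it from the RSL3 dilutions and the neuronal medium during treatment, including vehicle wells. Also run the HT-1080 titration in neuronal medium with and without it, which will show whether the remaining ingredients still block killing.

The budget should stay with the ES-derived motor neurons. A replacement is justified only if they survive in a medium in which HT-1080 cells readily die.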